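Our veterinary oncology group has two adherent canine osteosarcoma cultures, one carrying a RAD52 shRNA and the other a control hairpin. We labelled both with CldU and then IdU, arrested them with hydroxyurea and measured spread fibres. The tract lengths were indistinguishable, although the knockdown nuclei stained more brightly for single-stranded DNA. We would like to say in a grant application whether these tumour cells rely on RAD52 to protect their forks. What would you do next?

I would repeat the fibres with an S1 nuclease digestion before spreading. Extra single-stranded DNA alongside normal lengths is what you would see if reversed forks lost one nascent strand and kept the other. The retained strand carries label, so your present slides would score those forks as intact. S1 removes it.

**First, choose the time.** Begin with four hours in 2 mM hydroxyurea, and shorten this if neutral comets show double-strand breaks, whose resection would confuse the result.

**Second, arrange the cultures.** For each hairpin, prepare unstalled cells, stalled cells, and stalled cells with 50 µM mirin. Plate each in pairs for enzyme and mock treatment.

**Third, digest.** Permeabilise the monolayers for 5–10 minutes using 300 mM sucrose, 100 mM NaCl, 3 mM MgCl₂, 10 mM MOPS pH 7 and 0.5% Triton X-100. After a PBS rinse, rinse with pH 4.6 S1 buffer containing 50 mM NaCl, 30 mM sodium acetate, 10 mM zinc acetate and 5% glycerol. Add that buffer with or without 20 U/mL S1 and leave it for 30 minutes at 37°C. Rinse with buffer and then 0.1% BSA in PBS, collect the cells by scraping and centrifugation, and lyse and spread normally.

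**Fourth, compare.** Measure IdU in fibres bearing both labels, judging knockdown against the control hairpin under the same digestion. A deficit seen only with S1 and corrected by mirin supports degradation through MRE11.

**Finally, identify the exposed strand.** Gaps behind forks are also S1 substrates. Perform native IdU immunofluorescence using a 20-minute pulse for new DNA and, separately, 24 hours of labelling with a two-hour chase for parental DNA. Degradation should brighten the new-DNA signal unless mirin is present.

This RAD52 behaviour rests on limited fibroblast evidence, so replicate it in your dog cells, ideally with RAD52 added back, before quoting an effect size.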